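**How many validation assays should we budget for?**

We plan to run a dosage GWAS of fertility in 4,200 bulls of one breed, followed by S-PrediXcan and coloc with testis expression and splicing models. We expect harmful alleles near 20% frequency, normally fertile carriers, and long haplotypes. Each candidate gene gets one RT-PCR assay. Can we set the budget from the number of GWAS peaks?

**Best answer**

Your count would come from fitting a slope to a response shaped like a step. Whenever one dose does nothing and two do harm, a straight line captures only part of the difference.

With unaffected carriers and your allele frequency, dosage coding theoretically keeps a third of the chi-square signal. You could miss whole loci and order too few assays.

Also scan with genotypes coded 1/0/0 and 0/0/1. Keep the smaller P value per variant, reversing the effect's sign for 1/0/0. Where these peaks are stronger, give the unthresholded recessive statistics to both S-PrediXcan and coloc, even though the prediction models use dosage. This is workable, but the gene P values are approximate, so check for inflation away from peaks. Then budget for the Bonferroni-significant genes that also colocalize with PP.H4 above 0.8.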